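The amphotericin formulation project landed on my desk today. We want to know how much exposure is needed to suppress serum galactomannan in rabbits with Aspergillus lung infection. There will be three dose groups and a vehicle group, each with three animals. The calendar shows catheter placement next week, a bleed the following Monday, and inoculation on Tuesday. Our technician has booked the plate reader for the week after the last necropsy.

That booking is too late for Monday's blood. A rabbit can be strongly galactomannan-positive before infection and remain so whatever the drug does. I would mistake it for a nonresponder, and subtracting its starting value would not recover a change that the background had masked. With three per group, I can hardly afford to discard anyone afterward.

So I will add a bleed and assay this week, before surgery. I will fix the eligibility limit beforehand, starting from an index of 0.5 and checking it against our uninfected stock. Any rabbit still positive on a fresh sample gets replaced. Monday's sera must then be read before I allocate or inoculate anything. Later samples can wait for the blinded run, and positivity that begins after inoculation excludes nobody.

To fill twelve places I should expect to screen 12/(1 − p), where p is the fraction rejected. That means eighteen if a third fail. The true rate is poorly known and could be zero here, so I will test the first delivery before ordering many spares.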